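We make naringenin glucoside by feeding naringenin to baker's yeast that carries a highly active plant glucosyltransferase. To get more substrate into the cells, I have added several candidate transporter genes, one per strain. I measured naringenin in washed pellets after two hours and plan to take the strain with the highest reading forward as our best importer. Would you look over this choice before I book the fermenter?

Hold the booking until you have ranked the strains on naringenin and its glucosides together. Your enzyme consumes incoming substrate, so the pellet reading shows only what remains unconverted. It can be high in a strain that holds little flavonoid overall, and your winner could even be an exporter.

Repeat the feed at matched cell density and induction, including the enzyme-only strain as a reference. Freeze pellets and broth straight after separation. Measure substrate and glucosides in each, with separate standards, and convert to moles per culture. For every strain, divide all the flavonoid in the pellet by all that in pellet plus broth. Make sure the strains also account for similar proportions of what you fed.

An importer should increase the pellet's share and leave less in the broth. A reduced share with richer broth argues for export, although it cannot show which form leaves. If only the balance between naringenin and glucoside shifts, suspect altered conversion or storage.

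The evidence for outright reversal is narrow and comes from plant cells, so compare your old and new rankings to check it in yeast.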